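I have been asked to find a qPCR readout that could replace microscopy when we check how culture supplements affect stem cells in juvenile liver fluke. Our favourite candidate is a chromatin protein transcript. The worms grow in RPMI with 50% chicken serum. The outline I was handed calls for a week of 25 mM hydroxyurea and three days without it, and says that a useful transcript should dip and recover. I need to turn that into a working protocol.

My first question is whether the dividing cells will recover at all. After this exposure, I should expect body area to grow by about a fifth during washout while labelled nuclei stay near a seventh of control numbers. Assuming full recovery could overestimate them about sevenfold. A faithful transcript should stay low, so the outline could reject exactly what we want.

1. I will replace hydroxyurea daily because it is unstable, and sample treated and age-matched untreated worms on days 7 and 10.
2. I will give both groups identical EdU schedules. Continuous labelling at 500 µM also marks descendants, so separate worms will get a final 24-hour pulse to show current proliferation.
3. I will measure nanos and argonaute with the candidate and calculate treated divided by same-day control for every readout. The markers will set the expected drop, since mRNA need not fall in proportion to nuclei.
4. I will advance the candidate if it falls with the markers and remains low while they and EdU remain low. If it rises alone, it more likely reflects general growth or relief from drug stress.
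5. If we still want a rebound test, I will pilot lower doses, shorter exposures and longer washouts, choose the mildest treatment that suppresses labelling, and verify that labelling returns. Growth slows from about 10 mM, but I cannot assume that dose is reversible.
6. I will cross-check with seven days without serum, which should leave about a fifth as many labelled nuclei and lower marker expression. Then I will confirm specificity by in situ co-localisation.

The evidence for failed recovery is narrow, and the transcript response is a prediction from cell counts. I cannot say that the cells die or never return. If my pulse shows proliferation recovering, I will expect the candidate to recover as well.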